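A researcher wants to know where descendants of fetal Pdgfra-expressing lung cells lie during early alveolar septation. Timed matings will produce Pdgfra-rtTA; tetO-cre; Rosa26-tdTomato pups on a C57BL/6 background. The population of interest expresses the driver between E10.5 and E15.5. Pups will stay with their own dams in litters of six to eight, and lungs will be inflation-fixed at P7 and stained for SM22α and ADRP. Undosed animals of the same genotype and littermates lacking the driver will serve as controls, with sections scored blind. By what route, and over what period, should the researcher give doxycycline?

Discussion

The label is permanent, so the schedule must switch Cre on during the fetal window and let it fall silent afterwards. Pdgfra remains active in late fetal and postnatal lung mesenchyme, including the myofibroblasts that build septa. Any drug lingering then could mark cells that have no ancestry in the intended population.

Delivery has to go through the dam. Doxycycline crosses the placenta, and medicated chow gives sustained exposure without repeated handling of pregnant C57BL/6 females. Drinking water also works, but its bitterness can reduce intake, while injections give peaks and troughs that offer little advantage over a five-day window. Because drug uptake, Cre expression and recombination take roughly a day, feeding should begin at E9.5.

Could the animals themselves mislead? A tetO-cre transgene can leak, and the tdTomato reporter records even brief activity, but the undosed pups of the same genotype measure exactly that. If the driver is a knock-in that disrupts one Pdgfra allele, those pups also share the reduced gene dosage, and one working copy generally supports septation. Neither point alters the regimen.

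Carryover deserves more thought, since the pups will nurse from treated mothers. Doxycycline enters milk and some is retained in tissues, which would matter greatly if dosing ran until birth. However, its circulating half-life in mice is a matter of hours, and withdrawal at E14.5 leaves four to five days before delivery. Declining drug and residual Cre should cover the final day of the window, with little remaining by the time suckling starts. Some labelling slightly beyond E15.5 is a risk, but substantial postnatal induction after such a short course is unlikely, so fostering is unwarranted.

The researcher should give the dams chow containing 625 mg/kg doxycycline from E9.5 to E14.5, counting noon on the plug day as E0.5, and then use ordinary chow through P7. The one precaution is to provide a clean cage at withdrawal, removing medicated crumbs and faeces. I am fairly confident this will capture the intended lineage.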